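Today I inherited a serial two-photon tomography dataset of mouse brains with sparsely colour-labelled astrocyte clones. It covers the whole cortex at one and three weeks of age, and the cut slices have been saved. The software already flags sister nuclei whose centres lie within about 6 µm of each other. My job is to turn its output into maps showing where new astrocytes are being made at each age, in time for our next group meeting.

A quick map of those flags would show widespread cell production at three weeks, when hardly any remains. I expect roughly 20% of labelled astrocytes to be flagged at either age, because sisters move apart less as division winds down. Many probably just stay put, though fixed images cannot prove that.

I will title those maps "sister proximity". For production, I will stain the saved slices for Ki67, register them to the volumes, and map positive labelled astrocytes divided by all labelled astrocytes. I will also check how many flagged pairs are actually cycling.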